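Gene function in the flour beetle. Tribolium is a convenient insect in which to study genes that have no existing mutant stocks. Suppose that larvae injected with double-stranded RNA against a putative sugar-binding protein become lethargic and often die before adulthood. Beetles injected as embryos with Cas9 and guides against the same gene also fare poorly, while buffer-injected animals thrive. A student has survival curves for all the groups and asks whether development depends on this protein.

Matching curves cannot settle the question, because lethargy and death have many causes and each treatment may do its own unintended harm. The student should breed two independent, sequence-verified null alleles, combine them, and measure survival under the same conditions. Similar mortality supports a requirement. If the mutants thrive, she should give each reagent to both mutants and wild types. Mutants that have compensated for the loss should be spared, whereas deaths caused in beetles lacking a functional target reveal an artifact of that reagent. Until nulls are tested, the requirement remains unconfirmed.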